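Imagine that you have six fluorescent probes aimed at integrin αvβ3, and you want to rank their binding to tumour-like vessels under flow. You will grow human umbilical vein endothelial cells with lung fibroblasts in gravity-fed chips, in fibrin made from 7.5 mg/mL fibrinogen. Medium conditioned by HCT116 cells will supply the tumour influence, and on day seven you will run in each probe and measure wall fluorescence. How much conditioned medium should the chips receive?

You would naturally titrate in a plate and take whichever dose gives the most integrin. But that signal keeps rising with dose, so the plate sends you to one-half or beyond. At those fractions the networks become grossly misshapen and perfuse unreliably, although I can only give you that as an observation, without a percentage. A dark vessel might then mean that your probe never arrived.

Begin at one-third. In plates, that already nearly triples the αvβ3 signal, and on the chip you get perfusable vessels about half as wide again as controls.

Give complete EGM-2 for 24 hours, then leave out VEGF and FGF. Bring in the conditioned medium at 48 hours, holding the other supplements at their normal final concentrations. Before spending any probe, grow a few chips each at zero, one-third and one-half, plus some with one-half cell-free DMEM and serum. On day seven, check dextran filling and diameter. Screen your probes at the dose that reshapes the vessels and still perfuses dependably, and give up the extra integrin.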